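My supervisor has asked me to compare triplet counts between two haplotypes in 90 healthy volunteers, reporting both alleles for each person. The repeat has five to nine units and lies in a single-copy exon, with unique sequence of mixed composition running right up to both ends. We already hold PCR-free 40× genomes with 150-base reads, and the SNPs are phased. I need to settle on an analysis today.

The usual route is a short-read repeat caller, which can miss or missize alleles when a long tract and repetitive flanks, such as an Alu, leave few reads anchored on both sides. That would call for long-read amplicons on everyone. My repeat, though, is at most 27 bases and has unique flanks. Allowing 15 bases on each side, I expect 20 × (150 − 27 − 30)/150, or about twelve spanning reads, for even the longest allele. I'll run HipSTR on the existing genomes, apply the normal quality filters, and compare the haplotypes.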